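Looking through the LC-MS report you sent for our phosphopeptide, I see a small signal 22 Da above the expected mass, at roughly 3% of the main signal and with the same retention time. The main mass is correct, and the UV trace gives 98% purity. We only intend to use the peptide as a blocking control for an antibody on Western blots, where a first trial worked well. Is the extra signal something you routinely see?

Yes, that's a very common signal, and it's almost certainly the sodium adduct of your peptide. When a sodium ion takes the place of a proton during electrospray ionisation, the mass rises by 22 Da. Traces of sodium from glassware and solvents are enough to cause it, and phosphopeptides are particularly prone because the phosphate group binds metal ions readily.

The identical retention time fits, since the adduct forms in the instrument from the same peptide that gives the main signal. The 3% reflects ionisation conditions, so it shouldn't be counted as an impurity or subtracted from the 98% UV purity. With the correct main mass and a successful first blot, there's no need for further analysis or purification, and the adduct has no bearing on antibody blocking.

Carry on with the conditions that worked in your trial. Store the stock in single-use aliquots at -20 °C or below, and keep milk out of the incubation, since its phosphoproteins can interfere with phospho-specific antibodies. BSA in TBST is the usual choice. If you also want to demonstrate phospho-specificity, preincubate the antibody with the unphosphorylated peptide for a parallel strip. The band should survive that and disappear only with the phosphopeptide.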